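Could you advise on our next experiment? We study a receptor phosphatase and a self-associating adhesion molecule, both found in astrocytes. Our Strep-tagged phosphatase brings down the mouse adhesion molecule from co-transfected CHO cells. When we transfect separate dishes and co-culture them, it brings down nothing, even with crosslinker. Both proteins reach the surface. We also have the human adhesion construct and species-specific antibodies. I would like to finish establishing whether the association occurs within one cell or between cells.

A pull-down from mixed cells can be reproducibly blank when the bait needs partner in its own membrane to capture partner from next door. Crosslinker cannot replace that missing protein. Nobody knows how common this is, but shared expression and self-association make it worth testing here.

Check your CHO cells for endogenous partner, then prepare these cultures with comparable phosphatase and human protein levels.

| First population | Second population |
|---|---|
| Phosphatase | Human partner |
| **Phosphatase + mouse partner** | **Human partner** |
| Mouse partner | Human partner |
| Phosphatase + mouse partner | Empty vector |

Trypsinize and mix about 24 hours after transfection, and harvest 48 hours later. For row two, also combine lysates of separately grown populations.

Recover the phosphatase and blot inputs and precipitates for all three proteins. Score human signal per unit of recovered phosphatase, because mouse protein could come from the same cell. The score must exceed row four and the combined lysates, with row three clean.

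If only row two is positive, you have evidence for an intercellular complex requiring partner in the phosphatase cell, although binding could be indirect. If it stays blank, write "undetected under these conditions".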